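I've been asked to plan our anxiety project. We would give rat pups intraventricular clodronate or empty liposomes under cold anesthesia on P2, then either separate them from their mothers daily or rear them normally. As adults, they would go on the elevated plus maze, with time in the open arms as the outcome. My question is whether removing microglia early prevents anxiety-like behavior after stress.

I could wrongly announce a rescue from stress alone when all my stressed controls had also received an active substance. Empty liposomes on P2 cut the amoeboid fraction of microglia within a day. I don't know that this affects anxiety, or that cooling and injection do, but my four groups couldn't tell me. I'll add saline and uninjected rats to both rearing conditions, with numbers sufficient for interactions. If empty liposomes clearly enlarge the stress effect over saline, I'll deplete without liposomes. I'll hold stress solely responsible only if uninjected rats show the effect too.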